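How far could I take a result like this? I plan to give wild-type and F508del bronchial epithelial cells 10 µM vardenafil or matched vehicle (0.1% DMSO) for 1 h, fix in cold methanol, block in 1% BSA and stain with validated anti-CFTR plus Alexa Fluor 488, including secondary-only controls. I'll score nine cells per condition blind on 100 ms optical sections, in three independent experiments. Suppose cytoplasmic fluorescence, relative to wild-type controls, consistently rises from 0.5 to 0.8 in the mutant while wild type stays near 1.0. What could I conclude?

The comparison rests on that mutant baseline of 0.5, measured in DMSO, so could the solvent be shifting it? DMSO can help F508del fold, but that takes percent-level concentrations and usually much longer than an hour. Yours is 0.1%, and it's the same with and without drug, so it can't account for the difference. Blind scoring, fixed exposure and agreement across three experiments, which are your n, make the rise credible.

I'd conclude that vardenafil raises cytoplasmic CFTR immunofluorescence in F508del cells by about 60% within an hour, closing roughly 60% of the gap to wild type, which barely responds. Delivery to the surface and chloride transport would be the next things to measure.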